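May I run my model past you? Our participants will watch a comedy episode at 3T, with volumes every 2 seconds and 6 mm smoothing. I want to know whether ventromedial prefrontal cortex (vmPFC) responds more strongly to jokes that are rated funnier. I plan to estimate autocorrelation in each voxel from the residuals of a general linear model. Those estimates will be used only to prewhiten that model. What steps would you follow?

Standard prewhitening is right for this job. Extra care is needed when autocorrelation is interpreted as a cortical timescale. In smoothed 3T television data, vmPFC voxels with lower temporal signal-to-noise ratio (tSNR) tend to have longer autocorrelation, and whether artifact or slower tissue is responsible is undecided. Labs' results disagree, so someone mapping timescales should check the relation in their own scans and, if it is negative, report maps with and without tSNR adjustment.

Your estimates, though, serve only to whiten the model. Residual autocorrelation affects standard errors whatever produces it. Removing the part associated with tSNR would leave the noise model describing something other than the noise you have.

1. Build the design with joke onsets and a mean-centred funniness modulator, both convolved with a haemodynamic response. Include motion and drift terms.
2. Fit it by ordinary least squares in each voxel and save the residuals.
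3. Estimate their autocorrelation with your package's usual noise model, such as a low-order autoregressive model. Let the estimate vary by location, since vmPFC may differ from other cortex.
4. Construct the whitening matrix W from that estimate. Apply it to the data y and the design X, and refit Wy = WXβ + error.
5. Inspect the whitened residuals. Their autocorrelation should be near zero at nonzero lags. If clear structure remains, revisit the design or allow a more flexible noise model, then fit again.
6. Compute the funniness contrast for each participant and take it to the group analysis, with your planned correction for multiple comparisons.

You do not need to work out why a voxel's residuals are slow to carry out any of these steps. Use the residual autocorrelation as measured, with no tSNR adjustment, and go ahead with the joke analysis.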